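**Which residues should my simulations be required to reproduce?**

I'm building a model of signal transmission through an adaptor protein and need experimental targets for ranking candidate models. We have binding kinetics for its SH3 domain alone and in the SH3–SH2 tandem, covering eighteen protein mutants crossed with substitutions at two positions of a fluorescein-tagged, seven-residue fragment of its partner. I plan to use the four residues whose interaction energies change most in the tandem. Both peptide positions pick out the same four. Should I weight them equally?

Before weighting them, find out whether those four remain special with a longer peptide. Otherwise you may select a model that uses SH2 to explain something peculiar to your tagged fragment. Strong distant couplings can disappear on extension, leaving the two constructs more alike. Neither agreement between peptide positions nor a similar Kd excludes this.

Add native flanking sequence and repeat the complete cycles for your four residues, plus a few uncoupled ones, in both constructs. Obtain each Kd from koff/kon using phases of the same conformation. Calculate RT ln[(Kp × Kl)/(Kw × Kpl)], where p, l, w and pl denote protein mutant, ligand mutant, wild type and double mutant. Negative values indicate more than additive weakening.

For each peptide length, take tandem minus isolated and propagate the errors. Even with careful kinetics, differences under about 0.2–0.3 kcal/mol are unconvincing. Use the persistent differences as targets, weighted by their precision.

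Evidence for this length effect is narrow, so yours may all survive. Until you check, the targets describe only the seven-residue fluorescein complex.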